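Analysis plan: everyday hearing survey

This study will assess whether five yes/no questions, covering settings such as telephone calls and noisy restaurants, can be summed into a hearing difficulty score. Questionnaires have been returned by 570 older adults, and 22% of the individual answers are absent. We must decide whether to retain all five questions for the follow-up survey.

The primary analysis will be a Rasch model estimated by marginal maximum likelihood with no imputation. We will assess fit using Q1 at 5%, allowing that it may run somewhat liberal, and cross-check it among complete responders.

Rounded predictions will not replace absent answers. Rounding imposes a sharp threshold on a gradual response curve, and re-estimation leaves that mismatch in place. At our level of nonresponse, wrongful rejection could become the most likely outcome even if omissions are pure chance.

For secondary analyses needing filled records, participants missing one or two answers will receive Bernoulli draws with p = 1/(1 + exp(δ − θ)), where δ is item location and θ is hearing difficulty. Other records will remain as returned.

No question will be dropped until we have simulated from the fitted model, removed 22% of answers under random and trait-dependent schemes, and repeated everything. Rejection rate, scalability, reliability, latent variance and item spread will be compared with their undeleted values. This is necessary because existing evidence covers few designs, and heavy trait-related nonresponse could bias any of these analyses.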